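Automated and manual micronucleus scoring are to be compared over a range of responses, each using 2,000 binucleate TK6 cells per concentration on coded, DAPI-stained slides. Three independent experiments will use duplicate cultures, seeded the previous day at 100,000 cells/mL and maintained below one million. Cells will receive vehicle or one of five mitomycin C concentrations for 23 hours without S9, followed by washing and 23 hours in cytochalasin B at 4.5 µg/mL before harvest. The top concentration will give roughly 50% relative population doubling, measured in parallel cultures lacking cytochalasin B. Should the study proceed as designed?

Close agreement between the two methods would be uninformative if every slide carried about the same micronucleus frequency. Vehicle and five concentrations of mitomycin C, reaching roughly 50% relative population doubling, should provide a broad spread. Agreement could also arise from a scorer knowing the dose, but the slides are coded. Both methods might count apoptotic fragments as micronuclei, a real consideration in p53-competent TK6 cells, although the toxicity limit and the restriction to binucleate cells keep that risk modest. DAPI avoids most of the confusion with debris that contains no DNA.

A flat response could come from a compound that needed activation, but mitomycin C works without S9. Overgrown cultures could also suppress the response, and the stated densities exclude that. Timing deserves more thought, because cytochalasin B is added only after treatment. Some damaged cells will already have divided, but micronuclei can persist, and remaining crosslinks can produce more at the next division. The further 23 hours span about one and a half normal cycles, giving delayed cells time to become binucleate. Fewer binucleates at the top concentration would mainly lengthen scoring.

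Measuring population doubling in parallel cultures is appropriate, since cell counts stop tracking division once cytokinesis is blocked. Any small difference in toxicity between those cultures and the scored ones affects both scoring methods equally. Disagreement from counting noise will be proportionally greatest near background, where 2,000 cells might yield only a few tens of events, but three independent experiments across six treatment levels should allow a substantial, consistent bias to be distinguished from scatter. If the software misses small micronuclei or mistakes neighbouring cells for binucleates, that is the very performance difference being measured.

The study should proceed as designed.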